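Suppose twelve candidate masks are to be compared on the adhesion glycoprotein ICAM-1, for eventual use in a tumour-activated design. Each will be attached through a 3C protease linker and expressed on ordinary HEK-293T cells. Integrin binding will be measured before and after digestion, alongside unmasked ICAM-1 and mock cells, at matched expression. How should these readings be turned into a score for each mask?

Let mock signal be B, unmasked signal U, and the fraction escaping an intact mask m. If cells cut a fraction c of linkers, the undigested signal is S = B + (U − B)[c + (1 − c)m].

With broadly cleavable matrix metalloproteinase linkers, HEK-293T's own enzymes can push c near one, although labs differ and each should check with controls. These constructs carry a 3C linker, which those enzymes leave intact. Hence c is effectively zero, and m = (S − B)/(U − B).

Keep the ordinary cells, and choose the mask with the smallest m that regains binding after digestion.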